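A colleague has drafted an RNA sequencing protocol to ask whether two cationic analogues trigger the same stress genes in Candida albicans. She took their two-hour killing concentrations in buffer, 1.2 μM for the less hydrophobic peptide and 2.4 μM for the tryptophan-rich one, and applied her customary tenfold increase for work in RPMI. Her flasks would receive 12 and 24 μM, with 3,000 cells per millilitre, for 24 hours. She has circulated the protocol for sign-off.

Review: The 24 μM flasks may yield only dying cells, confounding the gene comparison. A tryptophan-rich analogue can tolerate salt well enough to stop sparse, day-long cultures at its unadjusted buffer killing concentration. Use one quarter to one half of that value, or 0.6 to 1.2 μM. The 12 μM dose can stay, since salt-sensitive peptides warrant roughly 8 to 15 times theirs. These fractions are unvalidated for transcriptomics, so titrate each peptide under the flask conditions. Sequence only cultures showing considerable growth, below that of controls, with most membranes intact.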